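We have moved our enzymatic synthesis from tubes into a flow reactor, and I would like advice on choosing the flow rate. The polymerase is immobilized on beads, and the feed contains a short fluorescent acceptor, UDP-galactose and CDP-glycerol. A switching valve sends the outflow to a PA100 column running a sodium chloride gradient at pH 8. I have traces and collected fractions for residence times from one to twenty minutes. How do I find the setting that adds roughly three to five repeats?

Choose it by running the fractions on a gel. Galactose advances elution and glycerol-phosphate delays it, so your target chains may emerge almost with the feed acceptor. Slowing the pump until later peaks appear would probably make you overshoot.

1. Mix each quenched fraction with an equal volume of 2 M sucrose and load it on 25% polyacrylamide. Include unreacted feed and outflow from single-donor and acceptor-free runs.
2. Prepare length standards by alternating single transfers with mutants that have one working transferase domain, filtering out the enzyme between steps. Confirm that these separate from the acceptor, since single-repeat resolution is not assured.
3. Image fluorescence, then stain with Alcian blue and silver. Staining is established but may miss the shortest chains. Fluorescence should reveal those and exclude untagged polymer.
4. Select the residence time whose acceptor-dependent bands best match your target standards.

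Keep the inline column for single transfers or long polymer. The evidence for this overlap covers one polymer family and column type, so inject your standards to map it on your system.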